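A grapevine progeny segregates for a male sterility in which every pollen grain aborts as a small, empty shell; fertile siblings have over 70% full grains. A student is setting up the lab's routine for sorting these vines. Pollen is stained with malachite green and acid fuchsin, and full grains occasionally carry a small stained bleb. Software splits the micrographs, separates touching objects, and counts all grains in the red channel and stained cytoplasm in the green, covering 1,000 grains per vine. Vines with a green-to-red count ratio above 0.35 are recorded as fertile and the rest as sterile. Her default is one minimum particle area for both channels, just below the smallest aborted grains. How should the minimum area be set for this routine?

The minimum area has to keep real grains while rejecting fragments, and the two channels contain different objects. Red must include the small aborted shells, whereas green need only include the much larger full grains. A shared low cutoff could therefore admit stained blebs that a separate green cutoff would reject. That would matter for estimating percentage viability precisely, but this routine only has to place each vine on the correct side of 0.35.

Blebs occur on full grains, and sterile vines have none, so blebs cannot lift a sterile vine towards the threshold. In a fertile vine, a bleb split off and counted in green raises the ratio, which leaves the call unchanged. Counting it in both channels is also harmless. The worst case is a bleb counted only in red. Even if every full grain in a 70% fertile sample produced one, the ratio would be 70 divided by 170, or 0.41. Occasional blebs will have far less effect.

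A more serious possibility is that the low cutoff lets aborted shells register in green. However, the stain distinguishes them by their contents. Their green walls absorb red light, while it is the fuchsin in cytoplasm that absorbs green strongly, and these shells are empty. Stray stained specks could pass the filter, but a sterile vine would need about 350 of them, each approaching shell size, per 1,000 counted objects. That would be a visibly spoiled preparation.

Imperfect separation of touching grains also has ample room, since a fertile vine would have to lose half its green counts with no matching loss in red. Sampling error at 1,000 grains is about 1.5 percentage points, against a margin of at least 35.

Raising the shared cutoff, by contrast, could do harm. It would discard the shells that make up the entire denominator in sterile vines, leaving a ratio driven by whatever debris remained. A higher cutoff for green alone would tidy the fertile ratios, but would not be expected to change any classification.

The student should keep her default of one minimum area for both channels, set just below the smallest aborted grains.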